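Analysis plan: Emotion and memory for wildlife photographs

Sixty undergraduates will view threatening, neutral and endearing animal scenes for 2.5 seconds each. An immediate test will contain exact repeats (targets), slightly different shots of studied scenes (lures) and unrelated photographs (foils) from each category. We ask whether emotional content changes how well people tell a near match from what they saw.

Responses. Scripted instructions will define "old" as identical, "similar" as resembling a studied photograph, and "new" as completely new. Old/new scoring would credit a rejected lure even when its original never came to mind, so forgettable scenes could appear well discriminated.

Primary outcome. We will calculate P(similar | lure) − P(similar | foil) per participant and category, and compare categories by repeated-measures ANOVA.

Secondary outcomes. Recognition will be P(old | target) − P(old | foil). We will report P(new | lure) − P(new | target) only for comparability with the literature. It can order emotional and neutral scenes the opposite way and will not count as success.

Checks. We will tabulate all response proportions. Extra "old" answers to lures will suggest confusion, extra "new" answers retrieval failure, and frequent "similar" answers to targets uncertainty. Independent raters will score every photograph, including foils, for valence and arousal. Within each category, we will compare high- and low-arousal halves matched on valence.

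Scope. Conclusions will cover young adults at this exposure and delay, without claims about neural pattern separation.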